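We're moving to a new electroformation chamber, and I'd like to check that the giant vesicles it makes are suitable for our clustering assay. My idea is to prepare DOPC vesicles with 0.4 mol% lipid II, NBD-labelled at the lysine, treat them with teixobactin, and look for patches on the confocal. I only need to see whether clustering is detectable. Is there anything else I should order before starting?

No, you have what you need. I would suggest another reagent if you were adding plectasin, whose clusters don't show with NBD on the lysine, or trying to interpret a blank result from an unfamiliar ligand. Those jobs need the dye at the far end of the isoprenyl tail, backed by a measurement without dye.

Since your ligand is teixobactin, that worry doesn't apply. We know from independent methods that it assembles, and the very probe you've chosen displays its clusters. That makes the pairing a good test of new equipment.

Make one batch in the new chamber and check that the vesicles are intact and fluorescent. Add teixobactin to half, and give the other half the same amount of solvent alone. Image them in one session without changing the acquisition settings. If patches appear with teixobactin while the control stays even, the vesicles are suitable for the assay. Go ahead with your lysine-labelled stock.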